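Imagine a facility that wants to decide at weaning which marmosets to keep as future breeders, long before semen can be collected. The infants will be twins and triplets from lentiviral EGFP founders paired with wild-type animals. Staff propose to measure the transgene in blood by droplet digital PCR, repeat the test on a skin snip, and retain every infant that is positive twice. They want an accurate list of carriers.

A marmoset's blood contains cells descended from its littermates, because blood stem cells are exchanged before birth. Untreated skin also holds littermate cells, probably of blood origin. Non-carriers with a transgenic littermate are therefore routinely PCR-positive in both tissues. Dividing the reaction into droplets does not remove the littermate's DNA, so the remedy lies in preparing the sample.

Use blood as a first screen and accept its negatives. For each positive infant, proceed as follows.

1. Establish a skin fibroblast culture.
2. Freeze and thaw the cells.
3. Reculture them for at least 5 days.
4. Run transgene PCR with a beta-actin control.

Expect the list of positives to shrink by about a third. To verify depletion, check that treated cultures from females with male littermates lack SRY.

When the retained males mature, test their sperm DNA by PCR. Sperm fluorescence is no substitute, since a non-carrier with a transgenic littermate can score about one sperm in three as green. Keep the fibroblast-positive infants, and use as sires those males whose sperm DNA also proves positive.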